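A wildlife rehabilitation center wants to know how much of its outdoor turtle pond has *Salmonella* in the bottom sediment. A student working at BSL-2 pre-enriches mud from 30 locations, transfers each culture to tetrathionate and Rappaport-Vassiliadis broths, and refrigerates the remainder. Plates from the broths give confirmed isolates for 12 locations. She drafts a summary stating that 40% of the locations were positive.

**1. What is still unknown about the other 18 locations?**

Their pre-enrichments may contain culturable *Salmonella*. The two selective broths can fail together on cells from surface water, so their agreement does not establish a negative. A healthy control strain would not expose this loss.

**2. What should she do before submitting the summary?**

She should bypass the broths by streaking those 18 refrigerated cultures onto XLT-4. She incubates the plates at 37°C, checks them at 24 and 48 hours, and confirms up to three purified suspects per sample by PCR or agglutination. If *d* more locations are confirmed, prevalence is (12 + *d*)/30. Only locations negative by every route are "not detected." In future, streaking on transfer day will avoid losses during storage.

**3. How can she tell whether this mattered for mud?**

The evidence comes from a little work on creek water, and sediment competitors could overgrow direct plates. She should calculate *d*/(12 + *d*), the share of positives that both broths missed. Even a large share would not justify dropping the broths, which may find positives that direct plates miss.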